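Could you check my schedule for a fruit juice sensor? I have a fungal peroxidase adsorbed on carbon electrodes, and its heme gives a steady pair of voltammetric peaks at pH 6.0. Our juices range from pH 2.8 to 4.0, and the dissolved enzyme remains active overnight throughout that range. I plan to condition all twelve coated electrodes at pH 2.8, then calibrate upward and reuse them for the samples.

Keep the batch at pH 6.0 until you know how much acid the enzyme tolerates on this carbon. Your overnight assay describes dissolved enzyme. An adsorbed protein can lose electroactivity permanently in acid, probably because the surface distorts it, so conditioning could ruin all twelve electrodes.

Record your essential pH 6.0 data first. Then take one electrode to 5.5 and back, a fresh one to 5.0 and back, and continue downward, holding each for as long as a juice measurement takes. Calculate recovery as the final baseline-subtracted peak area divided by the initial area, both at pH 6.0. Give a control identical transfers entirely at 6.0 to measure ordinary losses.

Calibrate only where the peaks stay clear and recovery matches the control. Retire any electrode that fails to recover, and take no potential from its leftover signal.

If the limit lies above the pH of your juices, buffer the samples or try another surface, testing its range afresh. Evidence for this failure is narrow and some proteins escape it, so let these return measurements decide.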